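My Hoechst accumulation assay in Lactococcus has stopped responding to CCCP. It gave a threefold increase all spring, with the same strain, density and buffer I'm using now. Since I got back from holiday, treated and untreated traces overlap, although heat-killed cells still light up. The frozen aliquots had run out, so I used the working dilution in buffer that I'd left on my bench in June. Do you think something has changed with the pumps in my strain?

Your pumps are probably fine, and the CCCP is the likely culprit. A dilute solution left in buffer on the bench for weeks can degrade, precipitate or adsorb to the tube. The bright heat-killed cells show that the dye and reader work, but say nothing about the CCCP.

1. Make a fresh 10 to 50 mM stock from powder in DMSO, and dilute it to your spring concentration just before use.
2. Split one culture between fresh CCCP, the bench solution, matched DMSO and a heat-killed control. If only the fresh CCCP restores the threefold rise, you have your answer.
3. If it doesn't, compare raw fluorescence with your spring traces. When both traces are low, try another lot of CCCP. When both are high, the untreated cells are probably already short of energy, so use freshly harvested exponential cells and give them about 25 mM fresh glucose for a few minutes before adding dye.
4. Only if those checks fail, restreak from your freezer stock and compare it with the current culture.

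Once it's working, freeze single-use DMSO aliquots at minus 20 °C, protected from light, and discard aqueous dilutions at the end of each day. Any experiments that relied on the bench solution since your return will need repeating.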